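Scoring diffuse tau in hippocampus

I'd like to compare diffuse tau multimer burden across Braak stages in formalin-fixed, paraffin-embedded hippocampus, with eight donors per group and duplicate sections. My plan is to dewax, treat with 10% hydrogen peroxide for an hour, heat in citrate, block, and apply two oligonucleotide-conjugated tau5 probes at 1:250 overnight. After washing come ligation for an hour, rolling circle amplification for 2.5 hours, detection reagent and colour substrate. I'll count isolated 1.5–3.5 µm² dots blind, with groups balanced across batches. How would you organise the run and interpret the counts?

Both probes carry tau5, which binds once per tau molecule, so a dot normally requires two neighbouring molecules. Could stuck probes or detection reagents make similar dots? A lone probe cannot template the circle, so two opposite probes would have to stick within tens of nanometres, which is uncommon after blocking and washing. Your peroxide step suppresses endogenous peroxidase, and the size window excludes coarse precipitate. The remaining background should be low and similar across balanced batches, so it is unlikely to create a Braak trend.

Go ahead, including routine no-ligase and single-probe sections and a known positive in each batch. Keep retrieval, colour development and thresholds constant, and sample matching hippocampal subfields. Express counts per square millimetre, excluding the area occupied by tangles and other confluent staining. Average the duplicates, giving eight independent values per group.

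Higher counts then indicate a greater diffuse tau multimer burden. The measure is relative, and it does not tell you how many tau molecules each multimer contains.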